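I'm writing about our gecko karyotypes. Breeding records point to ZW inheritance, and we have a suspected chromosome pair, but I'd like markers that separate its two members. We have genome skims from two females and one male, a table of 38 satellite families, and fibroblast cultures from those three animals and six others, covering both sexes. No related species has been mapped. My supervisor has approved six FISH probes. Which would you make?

Let sex bias decide no more than three of them. Read totals cannot show that a repeat occupies different arms of Z and W, and plentiful autosomal copies conceal W enrichment. With three animals, even a dramatic female excess may reflect a variable autosomal array.

For those three probes, divide female by male abundance after correcting for library size. Candidates have a ratio of 2 or more, no male reads, or a ratio under 0.75. Prefer the most abundant in each direction, but leave scarce, strongly female-biased families in the running, as they may light up W only.

Pick the other three whatever their ratios. Take a family sharing a RepeatExplorer supercluster with ribosomal DNA if you have one, then clear tandem repeats, including one of the most abundant and one near 0.1–0.25% of the genome.

Try the panel on all nine cultures. Compare the location and number of signals as well as their strength, adding a second color to orient shared sites. The allocation is a rule of thumb from few species, so trust only differences that recur across your geckos.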